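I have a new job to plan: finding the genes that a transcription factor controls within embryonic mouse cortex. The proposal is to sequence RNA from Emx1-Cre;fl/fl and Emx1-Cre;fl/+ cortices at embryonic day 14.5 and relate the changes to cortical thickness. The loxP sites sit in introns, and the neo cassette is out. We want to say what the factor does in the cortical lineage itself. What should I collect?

I should collect Cre-negative fl/fl littermates and examine their protein and anatomy before making any libraries. The proposed groups differ both in cortical deletion and in whether the rest of the embryo has a wild-type copy. If the floxed allele is weak, changes originating anywhere could land on my list of cortical targets.

The tidy design doesn't settle this. There is an Lhx5 allele with intronic loxP sites and no cassette that gives null-like forebrain defects without Cre. Its transcript remains detectable where antibody staining shows nothing, so I won't clear our line by qPCR. Ours may be fine, and a few extra embryos will help me find out.

I'll stain stage-matched fl/+, fl/fl and both Cre genotypes before any thinning is expected, then measure thickness at day 14.5. If the Cre-negative homozygotes are abnormal, I'll test for a deleted allele inherited from the Cre parent before blaming the floxed one.

If their protein and anatomy are normal, I'll go ahead with sequencing. If they match the conditional mutants, I'll present the project as general loss of function and remove the cortical-lineage claim.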